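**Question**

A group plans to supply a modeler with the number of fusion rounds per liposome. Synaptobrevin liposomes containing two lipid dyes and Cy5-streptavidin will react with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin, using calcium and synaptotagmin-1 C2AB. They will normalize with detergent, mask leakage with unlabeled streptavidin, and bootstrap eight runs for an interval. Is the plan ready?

**Model answer**

The interval comes entirely from within one measuring configuration. Resampling captures only what differs between runs, so any influence common to them goes uncounted. Lifespan studies meet this when a treatment convincingly slows the fitted rate of aging in one cohort but not the next, probably because fitted parameters compensate as husbandry shifts death times.

The common influence here is which liposomes hold the probes. The proposed arrangement tends to be the brighter one with C2AB, so the modeler could receive an inflated count with misleadingly narrow limits.

The plan is not ready, because both lipid and leakage-protected content amplitudes can be much lower in reverse. The group should add syntaxin-1–SNAP-25 liposomes with the dyes and Cy5-streptavidin, and synaptobrevin liposomes with phycoerythrin. They should match size, lipid, protein and probe spectra, and run both orientations together across independent preparations. If these agree, a FRET calibration at several dye densities can support a count. If not, neither amplitude nor their mean should be converted into rounds.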